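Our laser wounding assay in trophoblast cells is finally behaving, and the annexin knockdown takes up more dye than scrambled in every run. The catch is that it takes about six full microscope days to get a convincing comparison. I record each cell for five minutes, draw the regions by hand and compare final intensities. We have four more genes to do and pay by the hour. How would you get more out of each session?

I'd wound several cells per field and record them together. Pick three to five well separated cells, shoot them in quick succession and align each trace to its own wound time. If your stage allows it, you can instead cycle through saved positions every 15 to 20 seconds, which is plenty for an endpoint comparison. Check once that unwounded neighbors stay dark and the results match your single cell recordings.

Before booking again, reanalyze your existing movies at one, two and three minutes. If the groups separate just as well at two, stop there, keeping a few full recordings per new gene to catch slower defects.

Run two or more knockdowns against a shared scrambled control in chambered coverslips, across three independent preps, and batch the regions offline with a Fiji macro.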